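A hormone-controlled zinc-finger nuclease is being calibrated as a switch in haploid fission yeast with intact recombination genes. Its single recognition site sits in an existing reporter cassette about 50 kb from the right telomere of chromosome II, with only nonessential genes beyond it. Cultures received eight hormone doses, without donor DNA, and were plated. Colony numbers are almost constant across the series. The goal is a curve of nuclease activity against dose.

Start with the possible fates of a cell. At dose d, a fraction c(d) suffers a break that is not restored. Of these, a fraction r heals in another way and grows. Relative survival is therefore

S = 1 − c + cr.

Its sensitivity to cutting is dS/dc = −(1 − r), which vanishes as r approaches one.

That can happen at this position. The distal fragment is dispensable, and degradation can continue some 20 kb inward until it meets a repeat. Recombination with a copy in the same orientation relative to its telomere provides a new end, without donor DNA or telomere seeds. The site disappears, so more hormone does nothing further. A working switch and a broken one can give the same flat curve.

Healed cells do differ in one respect, which is that they lack the distal DNA. Among survivors, the fraction missing a distal marker is, ignoring background,

L = cr / (1 − c + cr).

When r is near one, L is approximately c. If a fraction b lacks the marker without induction, L = b + (1 − b)c, giving

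c ≈ (L − b) / (1 − b).

To obtain the curve, proceed in this order.

1. Search inward as far as the first essential gene for repeats shared with chromosome ends.
2. Insert a marker between the site and the telomere.
3. Apply each dose for the same time without selecting for the marker, including a hormone-free culture for b.
4. Recover colonies without hormone and replica-plate to find L.
5. Confirm loss by PCR, since subtelomeric silencing can mimic it.
6. Plot c against dose, shortening exposure if most doses saturate.

The healing evidence is limited to one locus cut with I-SceI, and this estimate needs validation. Compare it with quantitative PCR across the site in the first hours, normalized to an uncut locus, using active and inactive nuclease. Alternatively, measure killing at a validated internal site such as lys1.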